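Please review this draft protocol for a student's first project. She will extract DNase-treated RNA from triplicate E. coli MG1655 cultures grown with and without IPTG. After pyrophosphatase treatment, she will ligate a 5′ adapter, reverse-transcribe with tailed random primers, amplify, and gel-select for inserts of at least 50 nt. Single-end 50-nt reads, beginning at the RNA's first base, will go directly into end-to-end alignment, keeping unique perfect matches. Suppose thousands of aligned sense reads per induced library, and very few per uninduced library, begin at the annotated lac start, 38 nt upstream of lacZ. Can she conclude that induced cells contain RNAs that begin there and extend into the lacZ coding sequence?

I'll start with what one read covers. If its first base is at the lac start and the leader is 38 nt long, a 50-nt read contains the leader plus the first 12 nt of lacZ. A perfect end-to-end match therefore links that 5′ end to coding sequence in a single molecule.

Skipping trimming could lose reads that run into the far adapter, but she selects inserts of at least 50 nt, and the reads begin at the RNA's first base. Any shorter inserts that slip through the gel would generally fail alignment, which lowers the count without creating false hits. The random primer can supply the last few bases of the shortest inserts, but it could hardly fabricate 12 matching coding bases in thousands of reads. The auxiliary lac operators resemble part of the leader, but not enough to make a perfect 50-nt match ambiguous, and MG1655 has an intact chromosomal lac operon.

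Could the reads come from DNA? The samples are DNase-treated, and residual genomic fragments would neither pile up at that exact base nor depend on IPTG. Ligation and PCR biases can distort abundance, so thousands of reads need not mean thousands of original molecules. Still, the same sequence faces the same biases in both conditions, and an amplification jackpot would not recur in just the three induced cultures.

Pyrophosphatase treatment allows both primary and already processed ends to be captured, so without an untreated library she cannot distinguish them chemically. Her claim, though, is only that RNAs begin at this position. Likewise, she claims extension into lacZ, which requires no evidence that they span the whole gene.

None of these poses an appreciable risk to the stated interpretation. She can run the protocol as written and, given that result, conclude that induced cells contain RNAs that begin at the annotated lac start and extend into the lacZ coding sequence.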